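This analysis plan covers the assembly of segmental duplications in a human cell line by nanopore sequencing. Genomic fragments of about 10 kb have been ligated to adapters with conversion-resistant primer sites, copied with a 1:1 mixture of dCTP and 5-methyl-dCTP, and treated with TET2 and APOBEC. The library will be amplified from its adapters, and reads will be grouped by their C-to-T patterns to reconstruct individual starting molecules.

**Amplification.** The library PCR will also contain 5-methyl-dCTP, because conventional nucleotides alone can fail to recover long converted fragments. Its normal pairing with guanine keeps molecular identities intact. Reactions will contain 100 µM 5-methyl-dCTP, 100 µM dCTP and 200 µM each of dATP, dGTP and dTTP. A long-range polymerase compatible with uracil and the analogue will extend for 15 minutes at 65 °C.

**Pilot.** Evidence for the rescue does not yet extend to whole-genome libraries. We will therefore amplify matched aliquots with and without the additive, size the products at intervals from 15 to 30 cycles, and adopt the shortest program yielding sufficient 10 kb material.

**Basecalling.** Amplicons will carry artificial methylation, so we will assess accuracy in known single-copy regions and draw no biological conclusions from methylation calls.

**Reconstruction.** We will verify 40–60% cytosine conversion, count templates by distinct patterns and exclude chimeras showing haplotype switches. Each haplotype consensus will require ten or more templates, with original bases restored from an unconverted library.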